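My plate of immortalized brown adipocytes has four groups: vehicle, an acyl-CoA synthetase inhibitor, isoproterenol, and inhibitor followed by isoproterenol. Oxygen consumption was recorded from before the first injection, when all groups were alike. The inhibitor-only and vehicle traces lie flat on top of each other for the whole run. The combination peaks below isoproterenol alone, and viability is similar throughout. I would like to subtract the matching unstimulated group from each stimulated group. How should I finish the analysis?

Your planned subtraction is appropriate for this plate. It becomes misleading when an inhibitor raises respiration by itself, as thapsigargin can in adipocytes. The treated group then has a larger background taken away and can look inhibited despite reaching the same peak. Your inhibitor-only wells stayed at their untreated rate and tracked vehicle, so you are removing the same background from both sides.

Take group means over the same window around the peak. Subtract vehicle from isoproterenol alone to get the control response. Subtract inhibitor alone from the combination to get the remaining response. Then calculate:

Percent inhibition = 100 × (1 − remaining response / control response).

Repeat this on independent cultures and report the mean with its uncertainty. Show all four traces so that readers can see the overlapping controls.

Because stimulated respiration itself is lower and viability is preserved, you can reasonably describe that share of the response as sensitive to the inhibitor, consistent with a requirement for fatty acid activation.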